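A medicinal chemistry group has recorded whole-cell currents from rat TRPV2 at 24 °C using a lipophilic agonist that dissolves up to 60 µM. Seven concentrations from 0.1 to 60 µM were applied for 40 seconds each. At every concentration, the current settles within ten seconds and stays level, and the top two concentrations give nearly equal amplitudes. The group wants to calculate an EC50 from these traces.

Most people would first fit a Hill curve to the end-of-application currents, and following how those currents arise shows that this is right here.

After a step to concentration c, approximate the baseline-subtracted current as I(t) = Iss + (I0 − Iss)exp(−t/τ), where I0 is the starting current, Iss is the steady current and τ is the time constant. The reading error is the second term.

When τ is comparable to the application time or longer, that term distorts the curve. Weak, poorly soluble TRPV2 agonists can behave this way even after sensitization, which is the reason for priming once near 60 °C and then recording at 42 °C.

Here, settling within ten seconds implies that τ is about three seconds or less. By 40 seconds the exponential is negligible, so the reading equals Iss and heating is unnecessary.

Average the last five seconds of each application, subtract baseline, and fit Iss = Imax/[1 + (EC50/c)^h], with Hill coefficient h. The matching top responses constrain Imax. Report the EC50 at 24 °C with the recording voltage.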